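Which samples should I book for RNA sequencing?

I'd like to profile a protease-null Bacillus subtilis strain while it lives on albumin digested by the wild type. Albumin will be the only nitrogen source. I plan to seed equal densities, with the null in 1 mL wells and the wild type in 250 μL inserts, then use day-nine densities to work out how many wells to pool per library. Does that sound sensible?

Move the wild type into the wells and the null into the inserts. That cuts non-producers from 80% to 20%. They reduce endpoint yield on albumin, and your original share can stall both strains, leaving almost nothing to extract. It isn't settled whether such cultures eventually recover.

Before booking, pilot a few ratios at two albumin concentrations and track each to its plateau. Outcomes aren't consistent across labs, and some mixtures of other microbes equal or outgrow pure producers. Then set your harvest day from the curves and pool enough inserts for each library.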